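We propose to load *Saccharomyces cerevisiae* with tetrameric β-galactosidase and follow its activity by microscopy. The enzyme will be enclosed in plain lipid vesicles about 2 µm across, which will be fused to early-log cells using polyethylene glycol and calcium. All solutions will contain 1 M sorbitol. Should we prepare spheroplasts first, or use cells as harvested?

Osmotic bursting is the usual objection to spheroplasts, and your sorbitol answers it. I did pause over stripping a barrier to admit something large, since that is wasted effort wherever the carrier gets its cargo through anyway. The peptide reagent Xfect does so, by unknown means, delivering this very enzyme to intact yeast about as well as to spheroplasts.

That shortcut, however, needs a delivery method that works with the wall in place. Yours has no peptide and relies on fusion, for which two lipid bilayers must touch. A vesicle nearly half the width of the cell cannot reach the plasma membrane through an intact wall. Prepare spheroplasts by your usual digestion, wash them gently in sorbitol, and fuse as proposed.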